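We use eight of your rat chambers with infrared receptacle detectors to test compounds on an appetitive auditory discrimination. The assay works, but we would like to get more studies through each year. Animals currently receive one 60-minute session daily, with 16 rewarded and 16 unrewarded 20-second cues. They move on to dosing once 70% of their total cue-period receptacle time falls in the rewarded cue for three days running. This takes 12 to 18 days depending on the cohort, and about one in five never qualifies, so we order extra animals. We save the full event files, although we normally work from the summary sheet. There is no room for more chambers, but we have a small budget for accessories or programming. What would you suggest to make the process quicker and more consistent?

I'd spend the budget on reanalyzing your event files first, because time alone may be hiding animals that have already learned. Some rats enter and wait, others make brief visits or simply arrive sooner, and styles can shift with training and cohort. Extract entries, percent time and reversed latency (cue duration minus latency, zero for no response) for every trial. Z-score each within rat, pooling cues and sessions, and report that rat's first principal component, signed toward approach, alongside all three. If reward arrives during the cue, count only responding before delivery. Plot responding second by second, and compare each cue with the preceding 20 seconds. Call a rat a nonlearner only if every measure agrees.

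Then replay alternative rules on past cohorts, such as a sustained cue difference in the component score (using only data available by that day), or 70% pooled over two days with a minimum response level. The component's false-positive rate is unknown, so check it with shuffled cue labels. Adopt a rule only if the animals it passes go on to give stable vehicle baselines on your dosing endpoint. Check also whether performance across measures around day 7 predicts failure well enough to release those slots early. Have the resulting report generated automatically each day.

For training itself, give one or two magazine sessions first, offer the reward in the home cage beforehand, and standardize restriction at about 90% of free-feeding weight, with feeding after testing. Sort past failures by chamber and cue assignment, and check sound levels, feeders and detectors. If you use two tones, replacing one with a clicker or white noise is the accessory I'd buy, since distinct sounds are usually easier to discriminate.

Your intervals between cues average about 90 seconds. Cutting them to 60 gives a session of about 43 minutes and could fit in extra squads, but closer spacing often slows learning per trial. Try that if chamber hours are the limit, or try 12 trials of each type at the present spacing, which takes 45 minutes. If calendar days matter more, train through weekends. Pilot one change against the current procedure, comparing total chamber hours per qualified rat, and confirm sensitivity with a reference compound.

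Finally, if the compounds are acute and reversible, the largest gain may be reusing trained rats in counterbalanced crossover studies, with washout and baseline recovery between doses, where your animal protocol allows.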